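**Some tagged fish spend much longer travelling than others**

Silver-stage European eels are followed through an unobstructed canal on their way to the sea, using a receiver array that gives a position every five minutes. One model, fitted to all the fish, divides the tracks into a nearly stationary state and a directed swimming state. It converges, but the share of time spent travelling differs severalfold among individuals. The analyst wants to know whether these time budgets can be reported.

**Likely explanation.** The eels probably do differ in how long they pause.

In foraging animals, a similar spread can arise because a pooled hidden Markov model has only one search state. Loose searching around food patches gets counted as transit, so wide searchers seem to forage less. That situation calls for comparison with a model containing focused search, broad search and transit.

These are silver eels, which have stopped feeding for their spawning migration. They have no tight and loose food searches to confuse, and the usual division into holding and travelling answers the question.

**What to do.**

1. Remove false detections and mark long gaps as unknown. Examine tags that stop moving permanently, since a dead fish or shed tag would add spurious holding time.

2. Retain the pooled two-state model, using gamma distributions for steps and wrapped Cauchy distributions for turns. Refit from about 25 reasonable random starting points to make sure that the best likelihood recurs.

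3. Assign the most likely state sequence to each fish and plot it along the canal. Holding should appear as clusters about the size of the positioning error, and travel as progress along the channel.

4. Divide each eel's travelling intervals by all its classified intervals. Give the tracking duration beside that fraction, because a fish that passes in one night supplies few observations.

5. Compare individuals, allowing for water flow and time of day. Silver eels move mostly after dark, so those remaining in the array through daylight will usually accumulate more holding time.

**How to report it.** Present the two-state budgets with their uncertainty, and call the slow state holding. A lower BIC for a larger model would not by itself overturn them, since that criterion often favours additional states in tracking data. Note that travel measured from positions includes any drift with the current.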